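Gold-tagged antibodies serve to pinpoint proteins in electron micrographs. Within tightly crosslinked matrix, however, they may leave hardly a particle on a protein that fluorescence detects easily. They are probably too cumbersome to get through the mesh, since they label exposed cell surfaces well.

Neutralization tests ask whether a serum's antibodies can block a virus. When hepatitis E particles carry a membrane coat, antibodies against the underlying shell are kept away, and positive sera read as negative. Both methods can thus report nothing when reagent and target are present but separated.

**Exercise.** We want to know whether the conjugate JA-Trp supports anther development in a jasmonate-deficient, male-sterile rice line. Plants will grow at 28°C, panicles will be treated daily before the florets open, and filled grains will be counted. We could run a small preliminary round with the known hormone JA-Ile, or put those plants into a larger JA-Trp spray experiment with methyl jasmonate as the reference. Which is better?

**Solution.** Dose and target again start on opposite sides of a covering, so low permeability could masquerade as low activity. JA-Trp matches the antibodies, the anthers match their hidden targets, and the hull may act as the mesh or coat. If so, extra replicates would only make a false negative more convincing. Unlike a viral membrane, the hull cannot just be dissolved, because the floret must go on to bear grain.

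Choose the preliminary round. In jasmonate-deficient Arabidopsis, methyl jasmonate sprays restore fertility while JA-Ile sprays essentially do not, probably because polar conjugates miss the enclosed anthers. Rice may differ, and this round should tell us. Borrow the Arabidopsis starting conditions: at least six plants each for 0.1% Tween-20 vehicle, 500 µM JA-Ile and separately housed 440 µM methyl jasmonate. If only methyl jasmonate works, try placing JA-Ile inside florets. Do not accept whole-floret chemistry as proof of arrival. Interpret a JA-Trp failure only when identically delivered JA-Ile rescues, and even then report it as either less active or less well delivered.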